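Oxygen-free purification is meant to protect delicate enzymes. With formate hydrogenlyase, a hydrogen-containing chamber preserves hydrogenase activity, yet the loosely bound FdhF subunit is almost entirely lost, possibly because hydrogen weakens its attachment. In general, the survival of one part cannot certify a more vulnerable part.

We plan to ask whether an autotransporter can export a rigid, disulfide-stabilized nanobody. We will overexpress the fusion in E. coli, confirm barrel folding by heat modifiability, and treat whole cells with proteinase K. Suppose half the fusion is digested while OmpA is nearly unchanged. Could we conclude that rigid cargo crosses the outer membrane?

Again a hardy component is certifying a procedure that may remove more susceptible ones. The patterns match, though the mechanisms differ.

| Purification | Digestion |
|---|---|
| Chamber conditions | Protease entering stressed cells |
| Preserved activity | Preserved OmpA |
| Lost FdhF | Lost internal fusion |

Trapped cargo could thus be mistaken for exported cargo, and barrel folding doesn't locate it.

Export remains undetermined. OmpA, possibly protected by anchoring, can persist at about 90% while soluble periplasmic SurA is almost halved. Measure the fractions of fusion (F) and SurA (S) remaining, relative to mock treatment, in the same cells. Claim export only if F is clearly below S and staining of unpermeabilized cells confirms it.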